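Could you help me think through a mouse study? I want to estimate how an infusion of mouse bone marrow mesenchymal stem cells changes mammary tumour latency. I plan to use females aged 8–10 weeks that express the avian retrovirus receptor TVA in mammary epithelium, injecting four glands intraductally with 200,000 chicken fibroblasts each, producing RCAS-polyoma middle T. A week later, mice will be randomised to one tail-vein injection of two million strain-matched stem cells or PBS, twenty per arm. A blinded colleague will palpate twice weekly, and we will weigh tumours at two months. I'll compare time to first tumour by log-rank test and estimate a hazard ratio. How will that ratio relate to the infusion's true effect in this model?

Let's draw the timeline: we initiate tumours on day zero, randomise and infuse on day seven, and then palpate. Both arms get the same chicken cells and virus before allocation, so variation in infection or any reaction to the fibroblasts adds noise without favouring either arm.

We might worry that one infusion is too little or too brief, since most intravenous stem cells lodge in the lungs and disappear within days. But two million is a substantial mouse dose, and it arrives while early lesions are developing. More importantly, the effect of that infusion is what we set out to estimate. If the cells clear quickly and do little, a ratio near one is the correct answer. Short persistence would mislead us only if we extended the conclusion to repeated dosing or resident stem cells.

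Next, can we resolve the timing? Polyoma middle T acts quickly, and taking the first tumour among four glands shortens latency further, so we should expect events within a few weeks. To erase an effect, most tumours would have to be palpable by infusion or appear at the same examination. More likely they will spread over several visits, giving us ties and some lost sensitivity to shifts of a day or two. We can palpate at randomisation, start the clock there and use a method that handles ties properly.

The hazard ratio should therefore be an approximately unbiased estimate of this single infusion's effect on time to first palpable tumour, with values above one meaning earlier onset. If nearly all forty mice develop tumours, its 95% interval will extend roughly 1.9-fold either way, so a result near one would argue against a large effect while leaving a modest one possible. If the effect fades with time, the ratio will be an average over follow-up, best shown alongside the Kaplan–Meier curves.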